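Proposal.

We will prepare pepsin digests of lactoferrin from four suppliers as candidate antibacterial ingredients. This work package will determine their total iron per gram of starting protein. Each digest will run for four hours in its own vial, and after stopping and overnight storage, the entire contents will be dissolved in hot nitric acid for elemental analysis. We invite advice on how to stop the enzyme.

Review. The customary answer is heat, which gave me a moment's hesitation, since heated biological material often keeps its mass while losing its more delicate functions. Indeed, a lactoferrin digest stopped that way can be some twentyfold less antibacterial than one stopped at pH 8.0, even though its peptide lactoferricin is heat-stable.

That loss matters only when the measurement depends on the fragments' condition. Yours counts iron atoms. Heating may well unfold fragments, clump them or release their metal, but the iron remains in the vial, and everything in the vial is dissolved and analysed. The answer will be the same either way.

Use the ordinary stop of 80 °C for 15 minutes, cool the vials, and proceed with your usual iron standards and reagent blanks.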